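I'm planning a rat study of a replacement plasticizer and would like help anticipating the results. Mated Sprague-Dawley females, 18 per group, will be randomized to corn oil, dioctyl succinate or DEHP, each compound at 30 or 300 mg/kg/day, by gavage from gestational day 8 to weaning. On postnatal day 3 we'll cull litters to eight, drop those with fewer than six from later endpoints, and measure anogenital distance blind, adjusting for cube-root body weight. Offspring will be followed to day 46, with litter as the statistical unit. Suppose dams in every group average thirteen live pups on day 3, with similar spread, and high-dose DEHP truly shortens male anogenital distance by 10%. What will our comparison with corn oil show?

Let's follow the effect from the dam to our final number. DEHP is hydrolysed to its active monoester, reaches the fetuses and suppresses testicular testosterone. Dosing from day 8 covers the masculinization window, around days 15 to 19, and the shortened distance persists to our day 3 measurement.

Could we lose the affected pups along the way? If treatment killed embryos or newborns, dropping small litters might remove the worst cases. But every group averages thirteen live pups with similar spread, so we have no sign of that. With a rough standard deviation of two or three pups, litters below six will be rare, probably none or one per group. That is far too few to hide a 10% shift. Culling also leaves the mean unbiased, provided we choose randomly within sex.

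Next we adjust for weight, which could remove part of the effect if treated pups are smaller. A 5% weight deficit changes the cube root by only about 1.7%, though. Erasing the whole effect would need pups roughly 27% lighter, which is implausible at this dose.

Finally we average males within litters. If litter means vary by roughly 5–7%, and we have sixteen to eighteen litters per group, the standard error of the difference is around 2–2.5%.

We should therefore see male anogenital distance about 10% shorter with 300 mg/kg/day DEHP than with corn oil, very probably statistically significant. The small-litter rule should leave that result essentially unchanged.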